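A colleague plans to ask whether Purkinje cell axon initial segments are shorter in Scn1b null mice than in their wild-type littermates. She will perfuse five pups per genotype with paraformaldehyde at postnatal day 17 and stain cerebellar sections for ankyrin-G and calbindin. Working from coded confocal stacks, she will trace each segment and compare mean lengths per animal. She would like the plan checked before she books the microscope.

The lengths will come from ankyrin-G, with calbindin identifying the Purkinje cells. Paraformaldehyde would deserve a second look if she were counting Nav1.6-positive segments, since a mutant deficit in that count can be absent under another staining protocol. Claiming channel loss would then require comparing fixatives and antibodies. Here, no segment has to show Nav1.6 to be found or traced, and ankyrin-G is the appropriate marker for length. Her coded images and per-animal comparison are sound. She should book the microscope and proceed as planned.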